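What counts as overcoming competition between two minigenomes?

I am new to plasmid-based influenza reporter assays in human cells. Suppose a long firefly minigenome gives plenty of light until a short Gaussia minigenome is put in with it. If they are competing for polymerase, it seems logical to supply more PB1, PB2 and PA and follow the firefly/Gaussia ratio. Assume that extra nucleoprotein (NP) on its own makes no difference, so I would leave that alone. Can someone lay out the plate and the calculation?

Count it as a rescue when the firefly signal itself rises in wells containing both reporters, and get there by adding NP as well as polymerase.

NP doing nothing alone does not mean you can leave it behind. In HEK 293T cells, with reporters flanked by the WSN NP segment's untranslated regions, NP alone changes neither signal. Polymerase alone nudges the ratio towards balance but lowers raw expression, and firefly takes the larger hit. The two together raise firefly and give roughly a tenfold better ratio, without necessarily restoring everything. Surplus polymerase may leave too little NP to coat the longer RNA. With other cells or constructs, assume the ratio could mislead you in the same way.

Here is the procedure:

1. Make your reference condition in a 96-well plate with 50 ng each of PB1, PB2, PA and NP, and 50 ng of each reporter.
2. Build an ascending series in which those four support plasmids increase together. Hold the reporters constant.
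3. Bring every well to the DNA mass of the top dose using a filler such as pUC18, so that DNA load does not confound the comparison.
4. At every level, transfect four wells with firefly only, four with Gaussia only and four with both.
5. Measure the luciferases 24 hours later.
6. Calculate (firefly together/Gaussia together) ÷ (firefly alone/Gaussia alone). This describes how evenly the reporters fare, but says nothing about how much either makes.
7. Plot all four raw signals against their reference values. A better ratio with flat or falling co-transfected firefly does not qualify.

You should see co-transfected firefly climb along the series. If it does not respond, compare the reference, extra polymerase, and extra polymerase plus NP side by side at equal DNA, again with reporters alone and together. Use the condition that gives the most raw firefly with Gaussia present.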